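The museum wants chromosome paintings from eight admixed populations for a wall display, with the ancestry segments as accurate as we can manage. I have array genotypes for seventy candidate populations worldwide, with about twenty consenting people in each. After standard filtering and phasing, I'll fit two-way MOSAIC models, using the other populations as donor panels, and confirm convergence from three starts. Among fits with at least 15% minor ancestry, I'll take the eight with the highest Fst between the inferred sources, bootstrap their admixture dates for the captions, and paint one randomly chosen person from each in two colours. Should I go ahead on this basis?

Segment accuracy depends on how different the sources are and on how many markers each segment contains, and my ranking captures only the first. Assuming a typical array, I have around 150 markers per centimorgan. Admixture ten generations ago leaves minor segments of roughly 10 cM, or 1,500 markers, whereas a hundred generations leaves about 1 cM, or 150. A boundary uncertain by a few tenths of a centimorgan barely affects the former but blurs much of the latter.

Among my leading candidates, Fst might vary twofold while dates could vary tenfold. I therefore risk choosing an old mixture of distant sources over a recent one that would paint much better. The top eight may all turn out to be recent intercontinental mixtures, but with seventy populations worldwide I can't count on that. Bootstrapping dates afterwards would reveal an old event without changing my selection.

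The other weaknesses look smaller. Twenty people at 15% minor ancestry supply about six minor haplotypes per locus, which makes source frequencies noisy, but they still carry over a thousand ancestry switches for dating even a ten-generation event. I haven't yet asked what the model actually uses to tell the sources apart, though, and that could be a larger weakness. It never observes them, and can only copy haplotypes from my other populations. If each panel is about equally related to both sources, even a recent mixture of distant peoples could paint badly. Donor coverage probably varies widely around the world, so source Fst may be a poor guide to accuracy even after allowing for dates.

I'll keep the 15% threshold and rank converged fits by MOSAIC's expected r² between inferred and true ancestry, which responds to segment length. Because that score assumes the model is right, I'll read it alongside a measure of donor contrast. For each panel, I'll square the difference between its Fst to the two sources and divide by their mean, then average across panels. I have no justified cutoff, so I'll compare candidates with one another, and date and paint eight that combine high expected accuracy with clear contrast.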